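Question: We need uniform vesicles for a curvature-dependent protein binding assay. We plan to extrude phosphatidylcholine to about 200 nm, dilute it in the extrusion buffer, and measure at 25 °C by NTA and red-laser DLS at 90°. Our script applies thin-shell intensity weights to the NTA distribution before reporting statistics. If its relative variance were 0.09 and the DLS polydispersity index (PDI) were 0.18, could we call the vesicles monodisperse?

Best answer: Many would ask about osmotic distortion on dilution, but you are keeping the same buffer.

Look instead at how your script makes some sizes count more than others before measuring their spread. Whenever the extremes count least, a population looks more alike than it is. With your optics, the weight peaks near 225 nm and vanishes near 350 nm, which probably suppresses both tails. Converted relative variance typically ends up about 40% below PDI, and the means agree no better. You could end up assigning binding to one curvature when the protein had many to choose from.

So that 0.09 would not be evidence of uniformity. Estimate the NTA distribution by iterative maximum likelihood and leave it weighted by number. Compare its mean with the DLS cumulant diameter, expecting it to be about equal or up to 20% lower. Then divide its variance by its squared mean and compare that with PDI, which is usually within 0.05. Judge uniformity from those two widths together.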